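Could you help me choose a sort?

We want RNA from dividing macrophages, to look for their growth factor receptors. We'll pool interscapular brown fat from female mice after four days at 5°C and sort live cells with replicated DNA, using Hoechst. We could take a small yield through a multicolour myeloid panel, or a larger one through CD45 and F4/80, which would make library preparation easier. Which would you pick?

Your larger yield would rest on one marker holding its meaning while the tissue remodels. Markers are often shared with cells that nobody examined when they were adopted, and those cells' traits then get the wrong name. People converting rat fat cells into myelin-forming cells meet this with O4, which also appears on cells that haven't fully converted.

In your sort, selecting for replicated DNA would enrich whichever F4/80+ population cycles fastest. Your "macrophage receptors" could largely belong to it.

There is a likely candidate. Cold expands monocyte-derived dendritic cells in brown fat, and they express F4/80. Single-cell data put proliferation mainly in dendritic cells, with little in the accumulating macrophages, although flow confirmation is lacking.

Take the multicolour route. Drop eosinophils and monocytes, and collect CD64+MerTK+ macrophages. From the remainder, collect CD11c+MHCII+ dendritic cells separately, using CD11b and CD209a to recognise the monocyte-derived ones. Don't rely on MHCII alone, because resident macrophages have it too. Before ordering libraries, run one pilot to see where the cycling cells fall, since there may be very few dividing macrophages to collect.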